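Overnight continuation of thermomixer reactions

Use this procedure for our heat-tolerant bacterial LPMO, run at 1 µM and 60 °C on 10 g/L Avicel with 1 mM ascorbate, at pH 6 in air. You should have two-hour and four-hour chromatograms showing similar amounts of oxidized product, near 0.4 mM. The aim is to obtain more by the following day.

1. Divide the suspension before replenishing anything. Usable ascorbate can outlast the enzyme, even after four hot hours.
2. Add starting doses of copper-loaded enzyme, ascorbate, both, or Avicel plus ascorbate, and leave one portion untreated. This reveals what is lacking.
3. Compare dilution-corrected product gains after about 20 hours. If enzyme alone works and enzyme-free additions fail, inactivation caused the stall.
4. In that case, continue with enzyme only, unless the combination did better. Unneeded ascorbate can cost product, probably through peroxide damage, to an extent that differs between enzymes.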